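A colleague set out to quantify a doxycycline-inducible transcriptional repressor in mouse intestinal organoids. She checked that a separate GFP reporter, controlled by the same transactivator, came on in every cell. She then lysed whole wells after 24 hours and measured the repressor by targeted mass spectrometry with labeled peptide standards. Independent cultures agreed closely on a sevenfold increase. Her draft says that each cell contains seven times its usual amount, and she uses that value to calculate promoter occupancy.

The measurement supports a sevenfold average, but the claim about each cell needs an image of the repressor itself. A mass spectrometer, however precise, receives a mixture of all the cells in the well. GFP establishes that the transactivator is active, yet a second construct can be transcribed, translated or degraded unevenly. A few heavily loaded cells could give the same reproducible result. How often this happens is not well established, so she should check her own organoids as follows.

1. Immunostain the repressor in treated and untreated organoids, matching the culture age, doxycycline dose and 24-hour induction.

2. Find the cells with a DNA stain, so that those lacking repressor are included. Measure their background-subtracted intensities at settings that leave the brightest unsaturated.

3. Plot the distribution. If it moves as a whole, sevenfold can stand. Otherwise, set a cutoff from the untreated organoids and determine the responding fraction, f, in each culture.

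4. Calculate the responders' mean ratio as R = [B − (1 − f)r]/f, where B is the bulk ratio and r is the other cells' level relative to baseline. If f were 0.3 and r were 1, her B of 7 would imply R = 21, with the median cell unchanged. This assumes similar cell sizes and baselines. Unnoticed weak induction in the dim cells would make R too high, while unresponsive feeder cells in the lysate would make it too low.

5. Bootstrap over independent cultures and try several cutoffs. Compare R with the imaged intensities, allowing for differences between nuclear signal and total protein.

6. Calculate occupancy separately at R and r, then weight the answers by f and 1 − f. Occupancy saturates, so excess repressor in one cell cannot make up for its scarcity in another.

If no stain works, she should call sevenfold a culture average and present occupancy across plausible values of f.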